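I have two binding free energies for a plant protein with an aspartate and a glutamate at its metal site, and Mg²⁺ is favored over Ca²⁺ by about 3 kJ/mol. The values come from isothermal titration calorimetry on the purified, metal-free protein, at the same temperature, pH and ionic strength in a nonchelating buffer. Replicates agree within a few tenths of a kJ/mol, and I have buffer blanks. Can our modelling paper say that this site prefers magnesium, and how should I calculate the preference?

Calorimetric affinities come from the heat released or absorbed as real ions occupy a site. As the protein saturates, successive injections produce less binding heat, and the shape of that curve gives the association constant.

A magnesium advantage of this size deserves suspicion when it comes from molecular dynamics with both ions' charges scaled by 0.8. That choice can underbind calcium at carboxylates, so each ion must first be calibrated against acetate. Your numbers come from titrations, and no scaling factor enters them. You can use the normal analysis.

1. Subtract the dilution heats using your blanks, and confirm the protein and metal stock concentrations.

2. Fit each titration to a single-site model. Check that the residuals show no trend, that the curve approaches saturation, and that the stoichiometry is near one if the data can determine it.

3. Convert each association constant using ΔG° = −RT ln(Ka·c°), where c° is 1 mol/L.

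4. Average the replicates for each metal and take ΔΔG° = ΔG°(Mg) − ΔG°(Ca). For independent measurements, its standard error is the square root of the sum of the two squared standard errors.

5. Express the preference as Ka(Mg)/Ka(Ca) = exp(−ΔΔG°/RT). Near room temperature, −3 kJ/mol corresponds to a little over threefold.

6. Report both constants, their ratio and its uncertainty, along with the buffer, pH, temperature and ionic strength. The constants apply to those conditions.

Your difference is much larger than the scatter between replicates. Provided the fits pass these routine checks, go ahead and state that the protein has a modest, roughly threefold preference for magnesium.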